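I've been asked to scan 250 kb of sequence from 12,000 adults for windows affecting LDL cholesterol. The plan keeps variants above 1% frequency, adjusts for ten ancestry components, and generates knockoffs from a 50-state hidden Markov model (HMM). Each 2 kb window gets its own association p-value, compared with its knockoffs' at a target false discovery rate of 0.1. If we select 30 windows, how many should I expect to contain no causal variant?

Before multiplying, I should ask where the error estimate comes from. Each candidate is tested alone, so it can borrow signal from correlated neighbours, and it is judged against a synthetic control. That contest is fair only if the control borrows equally. If its ties to the neighbours are too weak, innocent candidates win too often and errors go uncounted.

My candidates are windows, and the lenders are linked causal variants. This is probably why HMM knockoffs, even with 50 states, can overshoot the target when scored by marginal p-values. Our frequency cutoff won't rescue us, because common variants are affected too. So three false windows is only the nominal figure. There may be more, and I have no correction factor.

Sequential regression knockoffs hold the target under the same conditions, though that rests on limited simulation. I'll cluster tightly linked variants, regress each variant in turn on nearby correlated ones outside its cluster and their existing knockoffs, and add permuted residuals to the fitted values, making five sets jointly.

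Then I'll test generator and score together. On our genotypes, I'll simulate hundreds of traits with known causal variants and average the fraction of selected windows containing none, counting empty selections as zero. I'll write "roughly three" only if that average stays within 0.1.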